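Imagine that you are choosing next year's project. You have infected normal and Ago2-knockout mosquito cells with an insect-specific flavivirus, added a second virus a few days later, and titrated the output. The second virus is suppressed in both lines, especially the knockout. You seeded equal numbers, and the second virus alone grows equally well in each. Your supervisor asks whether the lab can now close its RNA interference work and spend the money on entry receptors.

Keep that project open. Without RNA interference, a harmless virus can wreck cells, and wrecked cells make little challenge virus. Damage could therefore conceal the loss of normal exclusion. Your cell count came too early, and your challenge-only controls never met the first virus. So follow both lines with that virus alone until harvest day, inspect them, and calculate viability as 100 × infected MTT signal / mock signal for each. Until both prove comparably healthy, you cannot even say that Ago2 is unnecessary, much less redirect a budget on that basis.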